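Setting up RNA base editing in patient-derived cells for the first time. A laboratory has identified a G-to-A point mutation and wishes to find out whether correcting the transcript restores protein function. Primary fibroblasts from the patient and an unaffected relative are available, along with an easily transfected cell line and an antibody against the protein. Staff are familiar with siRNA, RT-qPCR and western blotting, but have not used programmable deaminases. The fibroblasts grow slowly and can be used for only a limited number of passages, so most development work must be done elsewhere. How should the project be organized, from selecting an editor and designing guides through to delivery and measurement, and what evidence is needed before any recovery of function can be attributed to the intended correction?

Develop the editing in the easy cell line and reserve the fibroblasts for confirmation. First, bank early passages and compare transcript and protein levels between patient and relative. Scarce transcript may indicate nonsense-mediated decay, while a splice-site mutation requires editing before splicing. Establish a functional assay that separates the two cultures now, because a western blot alone cannot demonstrate function.

The best first choice for staff used to siRNA is chemically modified antisense oligonucleotides that recruit endogenous ADAR, following a published design. Check the base immediately 5' of the target A: U is most favourable and G is difficult. For a difficult context or weak endogenous activity, dCas13b-ADAR2 is usually stronger, at the cost of harder delivery and more off-target editing.

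Express mutant cDNA in the cell line, with wild-type cDNA as the benchmark. Screen six to ten guides of varying length and position, each with a C opposite the target. At 48 hours, measure editing by Sanger sequencing of RT-PCR products, using DNase treatment, a no-RT control and primers outside the guide-binding region. Bystander edits can often be suppressed by placing a G opposite the affected A.

Take the best two into fibroblasts, starting at 10 to 50 nM with an siRNA lipid reagent. Optimise delivery on the relative's cells, using a published housekeeping-gene guide as the positive control. Measure RNA at one to three days and protein over a week. If even the control fails, try electroporation, then editor mRNA with guide, or lentiviral delivery when sustained correction is needed.

Attributing recovery to correction requires editing at the intended base, without consequential bystander changes by amplicon sequencing, and full-length protein with improved function in three independent experiments. Recovery should track editing across doses and occur with two different guides. It should be absent with a non-targeting guide and a matched guide that binds but cannot support editing. Wild-type cDNA rescue confirms that the defect is reversible, and is worth doing early.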